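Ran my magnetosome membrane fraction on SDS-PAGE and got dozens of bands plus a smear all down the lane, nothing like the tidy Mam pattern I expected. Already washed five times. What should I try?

Most likely, cell debris or unbroken cells are following your magnetosomes, though even clean preparations give a few dozen bands. Run whole-cell lysate alongside, since matching patterns indicate carryover.

1. For carryover, check the washed fraction microscopically. If whole cells remain, disrupt again, because they are magnetic and can persist through both washes and sucrose. Add DNase with magnesium, then use a magnetic column with HEPES containing 200 mM NaCl. If debris remains, pellet through a 60% sucrose cushion.
2. Overloading, lipid or residual magnetite can cause smearing. Remove crystals after SDS extraction and load a dilution series. If it still smears, try methanol/chloroform precipitation.
3. Smearing near the top suggests aggregation, so replace boiling with 37 °C for 30 minutes.
4. Smearing lower down suggests proteolysis, so work cold with inhibitors.

A MamC blot or mass spectrometry will confirm enrichment better than counting bands.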